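Dear colleague,

Anyone studying gene activation would assume that a protein's binding site is enough to test it on. But a mutant of the cancer protein EWS/FLI can barely activate its isolated DNA repeat while performing well on the whole promoter, where other factors possibly make up for its weakness.

Enzymologists make a similar assumption when they purify two partners separately and mix them. A truncated enzyme may stay inactive that way, yet work if the two are produced together, probably because it is then protected from clumping. In either field, a protein gets blamed for a failure that depends on how it was isolated.

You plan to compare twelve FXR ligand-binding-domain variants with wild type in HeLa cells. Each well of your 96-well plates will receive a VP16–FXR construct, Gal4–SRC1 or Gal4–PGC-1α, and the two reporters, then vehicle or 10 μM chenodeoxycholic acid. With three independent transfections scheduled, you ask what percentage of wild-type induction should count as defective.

Any cutoff assumes that the reference protein works in the reduced setting you have given it. Take away the neighbours that brace a protein or share its contacts, and even a healthy one can fall silent. RXR is to FXR roughly what the promoter's factors and the enzyme's partner are above, and your cells probably make too little. The difference is that your wild type will suffer too. Expect its induction to be about flat, leaving you to calculate percentages of noise.

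Please settle the transfection before the threshold. This assay can need added RXR despite having Gal4 to bind DNA. Using wild type and each coactivator, titrate unfused RXRα plasmid around 5 ng per well, with a zero control and empty vector to balance. Test vehicle, your bile acid and obeticholic acid, watching the baselines too. Hold the lowest dose that works reproducibly across all variants, and set your cutoff from wild type's variation at that dose.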